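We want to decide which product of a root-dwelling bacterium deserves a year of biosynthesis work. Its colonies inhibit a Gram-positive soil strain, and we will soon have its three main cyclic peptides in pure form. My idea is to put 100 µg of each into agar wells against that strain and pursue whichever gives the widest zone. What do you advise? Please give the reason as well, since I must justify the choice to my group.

Compare complete dose series before choosing. One cyclic peptide gives its widest zone against Lysinibacillus sphaericus at about 5 µg per well and no zone at 50 µg. If one of yours acts similarly, your plan could reject the compound that works at the smallest dose.

You can tell your group that this loss of activity is established for one compound and one strain. Its cause is unknown, and so is whether it applies to your peptides. Testing lower doses reveals such activity whatever the mechanism, so the advice does not depend on an explanation.

Dilute each stock to 0.05, 0.5, 5, 50 and 100 µg per well at a fixed volume, noting concentrations. Include triplicates and solvent-only wells. For any peptide whose zones fall with dose, add intermediate doses to define both ends of its active range. Then plate its high-dose blanks beside an active dilution to exclude spoiled stock or an unresponsive lawn.

Choose using each peptide's active range and best zone, and eliminate none for a blank at 100 µg alone.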